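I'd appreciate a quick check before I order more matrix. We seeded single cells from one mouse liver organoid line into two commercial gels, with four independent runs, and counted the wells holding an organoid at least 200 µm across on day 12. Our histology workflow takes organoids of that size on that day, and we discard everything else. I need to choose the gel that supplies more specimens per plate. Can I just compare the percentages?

Yes, you can. Divide qualifying wells by seeded wells for each gel, take the difference within each run, and report the mean difference with a confidence interval. Choose on that basis.

A size cutoff misleads when organoid counts stand in for progenitor frequency, because small productive clones get scored as failures. That question calls for replating even the empty-looking wells. Your workflow uses only organoids reaching 200 µm by day 12, so your count misses nothing you need. Simply label it as the yield of usable organoids.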